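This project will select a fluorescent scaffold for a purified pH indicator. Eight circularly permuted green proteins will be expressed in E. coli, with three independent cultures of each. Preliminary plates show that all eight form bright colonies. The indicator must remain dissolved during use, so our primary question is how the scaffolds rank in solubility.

Fluorescence in a lysate comes from both dissolved molecules and folded molecules held in aggregates. Centrifugation separates them only while the aggregates remain large enough to sediment. Sonication can disperse them into the supernatant, inflating solubility and hiding differences. We will therefore base the ranking on mild detergent extraction without sonication.

**Samples.** All cultures will share a growth temperature, maturation time and freezing history. Controls will be mEGFP, empty vector and, if available, a known aggregator.

**Extraction.** We will weigh each pellet, add 4 mL of B-PER per gram of wet cells, and vortex gently until uniform, avoiding bubbles. Suspensions will rock for 15 minutes at room temperature. If any is too viscous, all will receive nuclease. After reserving some total lysate, we will spin the remainder above 20,000 × g for 10 minutes, collect the supernatant and resuspend the pellet in B-PER to the same volume.

**Primary outcome.** Supernatant (S) and pellet (P) fluorescence will be read at dilutions in the linear range, with background subtracted. Scaffolds will be ranked by S/(S + P). Differences smaller than the variation between replicate cultures will count as ties.

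**Quality checks.** S + P must approximately match the total. Poor mEGFP extraction will suggest unbroken cells, prompting a repeat with a freeze-thaw cycle for every sample. SDS-PAGE of both fractions will reveal dark, misfolded protein.

**Sensitivity analysis.** Support for this approach is practical experience, results elsewhere are mixed, and the bias is of unknown size. We will split several cultures and lyse them both ways. Provided mEGFP extracts fully in both, scaffolds that extract well only with sonication will be flagged as suspected aggregators.

**Follow-up.** Good extraction does not establish a monomer. Finalists will undergo size-exclusion chromatography, ideally with light scattering. Any later adopted as mammalian tags will also undergo the organized smooth endoplasmic reticulum assay and test fusions.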